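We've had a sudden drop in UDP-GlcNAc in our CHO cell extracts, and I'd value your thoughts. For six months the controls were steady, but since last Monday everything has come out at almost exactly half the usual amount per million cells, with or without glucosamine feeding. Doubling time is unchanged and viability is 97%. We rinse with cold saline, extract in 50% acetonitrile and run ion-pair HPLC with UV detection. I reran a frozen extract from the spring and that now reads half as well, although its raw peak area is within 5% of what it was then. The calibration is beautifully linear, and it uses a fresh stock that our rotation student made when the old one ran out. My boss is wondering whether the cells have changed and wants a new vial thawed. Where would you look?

I'd look at the new standard stock, which is probably twice as concentrated as you think. The spring extract gives the same peak area but half the calculated amount, so the calibration has changed. A stock error leaves the curve perfectly linear, and thawing new cells won't help.

Compare the old and new calibration slopes, expecting a doubling. Then measure the stock's absorbance at 262 nm. With an extinction coefficient of about 10,000 per molar per cm, a nominal 50 µM dilution should read about 0.5 in a 1 cm cuvette.

- If it reads near 1.0, go through the preparation with the student, looking for half the intended volume, a missed twofold dilution or a different vial size. Salt form and hydration can't explain a factor of two.
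- If it reads near 0.5, check the working dilutions, standard injection volume, and concentrations and dilution factors entered in the software.
- If all of those are right, the old stock may have been half strength, making the historical values too high. An independently prepared standard will settle that.

Once you know the true concentration, reprocess the affected runs from their existing peak areas. Fold changes within each calibration remain valid. For future batches, keep aliquots of one extract as a QC, and check each new stock by absorbance.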